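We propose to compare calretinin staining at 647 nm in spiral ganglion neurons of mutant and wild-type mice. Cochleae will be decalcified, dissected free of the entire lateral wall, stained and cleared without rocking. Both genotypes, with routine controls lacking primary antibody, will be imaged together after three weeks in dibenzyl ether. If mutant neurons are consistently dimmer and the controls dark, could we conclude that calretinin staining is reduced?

The long wait before an intensity measurement made me pause as a reviewer. Tissue can acquire a glow during storage, and the detector will count it as label. In intact cochleae, one to two weeks in dibenzyl ether produces nonspecific fluorescence at 647 and 790 nm in the stria vascularis, sometimes brighter than the real stain.

That artefact requires a stria, however, and the stria is part of the lateral wall. These specimens will have lost it before they meet the solvent. Ganglion neurons themselves occasionally show nonspecific fluorescence after this kind of clearing, but dark matched controls and a consistent difference would argue against that, so the stated result would support reduced calretinin staining in the mutants, and I recommend proceeding as written.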